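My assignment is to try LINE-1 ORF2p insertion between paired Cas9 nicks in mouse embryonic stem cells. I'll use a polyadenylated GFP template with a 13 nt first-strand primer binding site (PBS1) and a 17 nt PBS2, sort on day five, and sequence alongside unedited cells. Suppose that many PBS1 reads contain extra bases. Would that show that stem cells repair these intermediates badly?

Pre-existing variation at the locus will be visible in the unedited cells, so that doesn't trouble me.

I would, however, be blaming the host for a product whose starting point the enzyme helps choose. An enzyme with a favourite sequence and loose pairing requirements can bypass a short designed site, and it takes those habits into any host.

ORF2p's favourite is poly(A), and priming on the tail probably explains such insertions in HEK293T cells. I suspect the same here, in which case I'd be inventing a stem cell defect.

In HEK293T, a 13 nt PBS1 can leave half the first-strand junctions faulty while PBS2 is over 95% clean. Around 30 nt gives roughly 80% clean without sacrificing yield, unlike 50 nt. Since that may not transfer, I'll run a version with both sites at 30 nt alongside. If tail priming is responsible, the extra bases should match the RNA between PBS1 and the tail, and should become rarer with the longer sites.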